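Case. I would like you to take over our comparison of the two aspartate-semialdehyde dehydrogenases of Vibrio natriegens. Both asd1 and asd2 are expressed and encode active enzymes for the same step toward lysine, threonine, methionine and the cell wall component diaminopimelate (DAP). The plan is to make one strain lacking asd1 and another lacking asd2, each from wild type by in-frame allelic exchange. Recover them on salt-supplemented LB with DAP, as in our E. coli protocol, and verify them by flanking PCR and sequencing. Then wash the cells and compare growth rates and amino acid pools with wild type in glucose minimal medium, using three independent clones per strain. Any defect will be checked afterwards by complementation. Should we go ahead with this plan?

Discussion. I am being asked to trust that each deletion can be recovered without selecting for something else. The recovery medium comes from E. coli, and nobody has shown that V. natriegens imports enough DAP to rescue a blocked pathway. Suppose it does not. If one enzyme carried nearly all the flux, its deletion would lyse despite the supplement, and I would recover only wild-type resolvants or suppressors that raise expression of the other gene. Those suppressors could then make an important enzyme look dispensable.

How well does that fit here? It needs both poor uptake and an inadequate remaining enzyme. Each strain is made from wild type and keeps a gene that is expressed and encodes an active enzyme for the same reaction. LB also supplies lysine, threonine and methionine, so the survivor mainly has to cover the cell wall. Uptake would be decisive for a double deletion, but I am not making one. For these single mutants, DAP is probably just harmless insurance.

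Could the rich recovery medium hide a defect later? Washing removes external nutrients, and internal stores should be diluted within a few doublings, so they cannot sustain a false exponential growth rate. Glucose minimal medium then demands all four products, which is where unequal contributions should show. The remaining enzyme might compensate completely, but that would be a real answer about redundancy, and the amino acid pools may reveal a strain on the pathway that growth conceals.

That leaves a defect caused by the construction itself. In-frame exchange limits polarity, sequencing confirms the junctions, and three independent clones make a stray mutation an unlikely explanation for a shared phenotype. Complementation then tests the attribution directly.

None of these objections holds up well enough to change the design. I am fairly confident that both mutants will be recoverable and interpretable, and I will go ahead as written.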